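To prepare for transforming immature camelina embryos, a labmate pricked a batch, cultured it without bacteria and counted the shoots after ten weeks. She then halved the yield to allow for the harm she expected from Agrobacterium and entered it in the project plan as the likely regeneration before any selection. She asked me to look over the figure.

Her correction may run in the wrong direction. Inoculating pricked camelina embryos can roughly double shoot formation or better, even though inoculation without wounding may do nothing. A sterile pilot is therefore not a best case. She should prick at least three dishes of 20 embryos, inoculate them immediately, co-cultivate, and grow them with Timentin but no hygromycin, beside pricked-only controls. The plan should use shoots per starting embryo from the inoculated dishes. Support for the boost is still preliminary, so she should measure it in her line before relying on it.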